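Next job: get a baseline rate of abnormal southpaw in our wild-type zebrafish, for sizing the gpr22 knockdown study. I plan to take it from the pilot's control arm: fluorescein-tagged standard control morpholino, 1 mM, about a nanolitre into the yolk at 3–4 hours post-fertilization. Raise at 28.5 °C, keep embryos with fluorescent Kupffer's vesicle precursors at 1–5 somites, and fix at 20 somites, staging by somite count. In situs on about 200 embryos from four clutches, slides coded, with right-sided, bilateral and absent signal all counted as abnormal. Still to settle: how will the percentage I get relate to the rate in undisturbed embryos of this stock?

I'm wondering whether the injection itself could disturb laterality. Roughly 8 ng of tagged morpholino enters the yolk and reaches the forerunner cells that build Kupffer's vesicle, so the exposure is in the right place to matter. But the standard control has no intended zebrafish target, a nanolitre is small beside the yolk, and the needle need not touch those cells. Doubling a baseline of, say, 5% would require damage in one extra embryo in twenty. From a well-tolerated control injection, I'd expect a point or two at most.

Could keeping only fluorescent embryos bias the sample? I might discard a few with badly formed vesicles, but fluorescence mainly reflects delivery, so that effect should be small. Counting absent signal could inflate the rate in delayed embryos, but staging by somite count handles that, and southpaw is well established by 20 somites.

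I expect the percentage to approximate the undisturbed rate for this stock, probably a few percent to around ten. At 5%, 200 embryos give roughly ±3 percentage points, somewhat more if clutches differ, which likely exceeds any injection effect. I'd use it for sizing the study, especially as the knockdown will be compared with injected controls.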